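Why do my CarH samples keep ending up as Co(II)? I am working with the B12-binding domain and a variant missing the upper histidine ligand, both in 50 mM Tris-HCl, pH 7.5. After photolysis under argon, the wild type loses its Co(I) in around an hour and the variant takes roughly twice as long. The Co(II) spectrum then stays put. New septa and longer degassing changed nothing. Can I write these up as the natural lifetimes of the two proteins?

**Best answer:** You can report them as decay times in Tris, but both proteins keep Co(I) longer in phosphate. Replacing septa never tested the buffer. Your lasting Co(II) also argues against much air getting in, since air would oxidise it onward to Co(III), though traces are still possible.

Desalt both proteins thoroughly into 50 mM sodium phosphate plus 100 mM NaCl, pH 7.5. Don't just dilute them, as a tenfold dilution still contains 5 mM Tris. Run each protein in both buffers, keeping pH, ionic strength, temperature, argon treatment and photolysis alike.

Watch 388 nm fall and 475 nm rise. If the curves are exponential, use A(t) = A∞ + ΔA·exp(−kt) and quote ln(2)/k, which is shorter than the time to complete conversion. Then spike phosphate samples with Tris and see whether k climbs with the dose. EPR on timed frozen aliquots will confirm the Co(II).

Compare the proteins within one buffer, list the conditions, and call the phosphate values lower bounds. Exactly why Tris speeds the decay is unresolved.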